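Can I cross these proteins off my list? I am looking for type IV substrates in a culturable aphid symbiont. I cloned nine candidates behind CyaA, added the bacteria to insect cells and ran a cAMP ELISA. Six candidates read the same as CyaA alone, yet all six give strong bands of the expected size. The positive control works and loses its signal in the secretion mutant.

Those six are still inconclusive. Type IV signals usually lie at the C-terminus, but some substrates are nevertheless delivered efficiently only with CyaA attached there. A strong band cannot tell you whether a fusion is deliverable.

Make candidate–CyaA versions with the same promoter and backbone, removing each candidate's stop codon. Check expression, then assay both versions in wild type and mutant. Accept a protein if either version reproducibly exceeds background and clearly drops in the mutant. If both are expressed but negative with working controls, write "translocation not detected", giving the orientations and sampling times.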